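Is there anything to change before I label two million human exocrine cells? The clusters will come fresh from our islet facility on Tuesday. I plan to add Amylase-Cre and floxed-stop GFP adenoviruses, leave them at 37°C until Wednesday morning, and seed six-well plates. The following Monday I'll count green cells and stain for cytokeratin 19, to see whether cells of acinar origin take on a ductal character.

What stands out is that your label depends on the Amylase promoter, and your fresh clusters will spend their first night warm. With this virus pair, an overnight exposure at 4°C labels more cells than one at 37°C, provided you then plate warm. Your present plan would leave you fewer cells to examine.

On Tuesday, add each virus at a multiplicity of infection of 100. For two million cells, that means 200 million infectious units of each. Take out enough clusters for a reporter-only well first, and scale the amounts to the cells in each portion. Leave both portions at 4°C overnight.

On Wednesday, wash and seed straight into your tissue culture plates, then move them to 37°C. They need the warmth, and will show next to no GFP if kept chilled.

On Monday, look at the control first and sort out any leak before interpreting the trace. Then count and stain. Roughly three cells in ten should be green, and you can expect them to have become duct-like.

Stick to both the whole night and the direct seeding. If you cut exposure to three hours and keep the clusters in warm suspension for five days, cold actually gives less GFP than warm, although the order reverses after plating.

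Should Tuesday's labelling have to wait, hold the clusters at 4–8°C for up to a week, transduce for three hours at 37°C, and plate warm. Signs of necrosis appear beyond ten days of chilling.

As for the promoter, amylase transcripts and protein collapse over days at 37°C, and cold preserves them. Delayed silencing is therefore a plausible reason for the gain, but it is only partly tested, and better virus delivery could be responsible instead. In either case, put Tuesday's tubes in the refrigerator.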